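Someone recording from neurons would naturally assume that two sucrose pulses are measured equally well. My reading says otherwise: sucrose can increase resistance at the pipette, reducing the second current and understating how far the cell's transmitter supply has recovered.

I also read that yeast mating pheromone can brighten reporters whichever promoter controls them. Nobody knows how, but it exaggerates gene activation. What links these cases is that the stimulus changes how biology gets converted into a number.

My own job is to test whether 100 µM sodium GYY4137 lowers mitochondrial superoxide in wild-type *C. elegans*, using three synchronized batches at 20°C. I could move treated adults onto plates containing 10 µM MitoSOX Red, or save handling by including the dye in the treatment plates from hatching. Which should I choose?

The shortcut gives my stimulus days to act on that conversion. GYY4137 is my sucrose or pheromone, and the dye is my pipette or reporter. Spoiled dye would have me believing that superoxide had almost disappeared.

The analogies don't tell me that it will spoil, but limited direct evidence says that GYY4137 can quench MitoSOX on shared plates at these doses. Yeast fluorescence can be normalized, whereas I might have no signal left to correct.

I'll take the first route, adding three M9 washes and keeping the staining plates donor-free. It is unvalidated, so I'll pilot it, after testing dye with and without donor on worm-free agar and in buffer supplied with superoxide.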